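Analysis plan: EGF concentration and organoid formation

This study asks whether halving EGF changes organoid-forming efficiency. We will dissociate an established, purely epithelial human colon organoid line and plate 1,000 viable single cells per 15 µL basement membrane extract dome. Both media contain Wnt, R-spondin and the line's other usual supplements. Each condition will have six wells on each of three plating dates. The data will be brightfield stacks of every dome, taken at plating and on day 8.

We will count organoids within the domes in the standard way.

A dome count misleads when cells leave the matrix and form organoids elsewhere. This can happen in primary adult pheochromocytoma cultures, where organoids appear on the surrounding floor from about two weeks and mesenchymal-looking cells inside later contract into a dense cluster. Such cultures need whole-well imaging and collection, with the cluster kept out of the yield.

Our material is an established, purely epithelial colon line. Its organoids develop within the supporting matrix, and it has no mesenchymal population to form a contracting web. The dome is therefore the correct region to measure, and routine feeding is appropriate.

1. We will distribute both conditions across each plate and code the image files so that the scorer does not know the medium.
2. We will image the full width and depth of each dome with identical settings. Wells with detached or damaged domes will be excluded before decoding, and their number will be reported.
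3. We will use the plating images to identify clumps and exclude structures arising from them, since the question concerns growth from single cells.
4. On day 8, we will count intact organoids at least 50 µm across, counting each once even if it appears in several planes. This threshold will apply to both conditions.
5. We will calculate percentage efficiency for each well as 100 times the organoid count divided by 1,000 viable cells plated.
6. We will average the wells within each condition and date, then subtract the standard-EGF mean from the reduced-EGF mean. Plating date will be the unit of replication, because wells plated together share a cell suspension.
7. We will report all three differences, their mean and its 95% confidence interval.

The conclusion will apply to this line at day 8, and the dome stacks are sufficient to support it.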